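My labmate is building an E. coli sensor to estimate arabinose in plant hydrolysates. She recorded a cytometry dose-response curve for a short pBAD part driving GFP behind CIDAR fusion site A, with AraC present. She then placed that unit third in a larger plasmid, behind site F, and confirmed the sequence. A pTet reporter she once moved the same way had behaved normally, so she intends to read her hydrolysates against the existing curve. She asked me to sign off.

I would hold off, because the curve belongs to the old construct. RNA polymerase touches DNA upstream of the -35 box, so the four-base scar beside a short promoter can change its output. Sensitivity differs between promoters. While pTet is fairly indifferent, pBAD can vary roughly tenfold and does especially badly behind F. Correct sequencing will not reveal this, and a weakened sensor would make the samples look low in arabinose.

She should first estimate her margin. A signal B times autofluorescence becomes 1 + (B - 1)/f after an f-fold drop. Using f = 10, a standard that read six times background would read only 1.5. If the new plasmid still resolves her working range when measured, a fresh curve is enough. If it does not, she should return the sensor to site A or screen for a spacer. A single spacer designed to look inert is unreliable, since polymerase contacts that DNA too.

1. She should measure the reporter behind every junction she plans to use, with the original sensor as her target.
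2. In the worst context, probably F, she should put 36 random bases between scar and promoter. This takes inverse PCR with two 5'-phosphorylated primers carrying 18 degenerate bases each, DpnI digestion and blunt ligation.
3. She should run about two 96-well plates of clones with and without arabinose, with AraC present, comparing geometric means with the target in both states.
4. Matching clones need retesting and sequencing. If nothing matches, she should change the promoter or ribosome binding site.
5. The chosen spacer then travels with pBAD as one part. Any second copy of pBAD needs a different spacer to limit recombination.
6. She should swap the upstream junction and check that output and induction ratio persist.

A spacer cannot exclude every upstream contact, so she should calibrate on the final plasmid.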